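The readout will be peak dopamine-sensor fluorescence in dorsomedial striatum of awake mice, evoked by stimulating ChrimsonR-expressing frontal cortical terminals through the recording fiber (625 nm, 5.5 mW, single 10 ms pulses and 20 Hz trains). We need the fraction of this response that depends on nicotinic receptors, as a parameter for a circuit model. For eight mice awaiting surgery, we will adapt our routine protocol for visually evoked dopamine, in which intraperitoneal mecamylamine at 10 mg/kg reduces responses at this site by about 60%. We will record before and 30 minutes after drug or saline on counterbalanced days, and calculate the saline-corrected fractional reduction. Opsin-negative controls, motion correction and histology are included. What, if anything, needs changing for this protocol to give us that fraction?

The fiber reports dopamine near its tip, whatever route produced it. Cortical terminals can recruit cholinergic interneurons, which drive dopamine axons through nicotinic receptors, but spikes can also travel backward and engage the midbrain through collaterals. The mouse might see the red flash too, though your opsin-negative controls cover that, and the saline days handle bleaching and rundown.

So suppose half the peak survives mecamylamine. Your model would call that half non-nicotinic, yet receptors the drug failed to block would leave the same trace. The reduction only equals your fraction if blockade is essentially complete.

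Does the visual result establish that? A 60% drop could mean full blockade of a partly nicotinic response, or partial blockade of a wholly nicotinic one. Some of it could even arise in the retina or midbrain, so it doesn't tell us how well striatal receptors are blocked.

And would the same degree of blockade have the same effect here? A 10 ms pulse should recruit interneurons much more synchronously than a visual stimulus does. Dopamine axons fire once nicotinic depolarization crosses threshold, so a minority of unblocked receptors could sustain much of the peak. You could see little reduction in a response that is entirely nicotinic. Trains might deepen mecamylamine's open-channel block, but possibly only after the peak has passed.

Could we just give more? At 10 mg/kg you already expect ganglionic and behavioral effects, and going higher risks NMDA receptor block in the very pathway you're driving. Local delivery avoids most of that, and since the mice haven't had surgery, it's still available.

I'd therefore implant a combined fiber and cannula, and replace the injections with local DHβE or vehicle on counterbalanced days. Increase the concentration until suppression stops growing, and use that vehicle-corrected plateau, calculated separately for single pulses and trains, as the fraction that depends on striatal nicotinic receptors.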